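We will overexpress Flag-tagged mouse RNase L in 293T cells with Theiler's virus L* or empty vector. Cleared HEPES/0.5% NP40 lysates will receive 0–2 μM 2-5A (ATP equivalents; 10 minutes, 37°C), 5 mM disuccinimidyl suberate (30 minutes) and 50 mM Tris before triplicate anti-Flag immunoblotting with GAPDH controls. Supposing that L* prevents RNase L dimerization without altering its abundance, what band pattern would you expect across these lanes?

Your Flag-RNase L should mostly enter the cleared lysate as a soluble monomer. L* is partly mitochondrial, so it could be left in the pellet, but 0.5% NP40 should solubilize that membrane and keep the two proteins together.

Next, 2-5A has to survive long enough to bind. Lysate enzymes degrade it, and 2 μM in ATP equivalents is only about 0.7 μM trimer. That is still far above the concentration needed for binding, so degradation or excess enzyme should mainly shift the dose response and leave some monomer.

DSS then captures a fraction of the dimers, with HEPES leaving it reactive until you add Tris. It could also join RNase L to bystanders or consume lysines in the Flag epitope, causing smearing and some signal loss. To mimic your result, though, nonspecific crosslinking would need to produce a discrete dimer-sized band that rises with 2-5A and disappears with L*. That is unlikely, and your zero-2-5A lanes show that background directly.

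With empty vector, I would expect mainly monomer at roughly 85 kDa without 2-5A, then an increasing band at roughly 170 kDa, possibly with higher oligomers, as 2-5A rises and monomer declines. With L*, monomer should persist across the series and the induced upper bands should be weak or absent. A faint band near 100 kDa could be RNase L crosslinked to L*. GAPDH should be comparable throughout, although DSS may ladder it because it is a tetramer. Summed Flag signal need not match exactly, since large species transfer less efficiently.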